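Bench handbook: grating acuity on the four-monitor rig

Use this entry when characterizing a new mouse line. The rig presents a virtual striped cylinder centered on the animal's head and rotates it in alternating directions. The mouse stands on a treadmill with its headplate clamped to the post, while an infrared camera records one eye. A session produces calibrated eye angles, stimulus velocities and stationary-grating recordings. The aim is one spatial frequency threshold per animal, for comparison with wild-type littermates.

Most people would first set the cylinder's center at the head, run the gratings and measure how well the eye follows. That is the right procedure here.

Extra care is needed when a cylinder tracks a freely moving head. Quick repositioning can look like looming and make the mouse jump, which repositions the cylinder once more. The remedy there is to slow the repositioning and tune it on live behavior. On this rig the headplate is clamped, so the head cannot displace the cylinder and no such adjustment is needed.

1. Measure the head's position relative to the screens, and enter it once as the center. Viewing distance stays constant, so this keeps spatial frequency correct for the session.
2. Let the habituated mouse settle, and confirm the eye calibration. A scale error would carry into every velocity.
3. Present the spatial frequencies in shuffled order, in both directions, with stationary trials mixed in. Shuffling prevents fatigue from being mistaken for poor vision at the finest stripes.
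4. Keep speed, contrast and luminance the same for all animals, because each affects the response.
5. Remove blinks and fast resetting movements from the eye traces. The slow phases are the part that reflects following.
6. Divide slow-phase eye velocity by stimulus velocity to obtain gain. Score the stationary trials against the same stimulus trace and subtract that value, so that spontaneous drift is not counted as vision.
7. Fit a logistic to the falling portion of gain against spatial frequency, and record the frequency at half-maximum. A fit is less sensitive to one noisy trial than the last visible response is.
8. Compare thresholds with those of littermates tested on this rig, treating each mouse as one observation. Eye and head responses are different readouts, so values from freely moving animals may not transfer.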